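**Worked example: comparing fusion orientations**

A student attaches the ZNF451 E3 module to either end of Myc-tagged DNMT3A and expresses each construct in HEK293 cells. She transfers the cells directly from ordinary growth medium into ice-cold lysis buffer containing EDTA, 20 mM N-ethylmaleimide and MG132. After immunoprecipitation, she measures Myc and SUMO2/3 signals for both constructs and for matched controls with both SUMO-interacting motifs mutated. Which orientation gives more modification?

Divide each SUMO2/3 signal by its Myc signal, and choose the orientation that reproducibly rises furthest above its control. The double mutants are suitable baselines, whereas single mutants can retain activity.

MG132 can weaken this module's output when living cells are treated, probably by exhausting free SUMO2/3. Here it arrived only at lysis, as N-ethylmaleimide and EDTA stopped conjugation, so the ordinary comparison stands. Findings on treating live cells vary among laboratories, and anyone adding that step should check it against vehicle.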